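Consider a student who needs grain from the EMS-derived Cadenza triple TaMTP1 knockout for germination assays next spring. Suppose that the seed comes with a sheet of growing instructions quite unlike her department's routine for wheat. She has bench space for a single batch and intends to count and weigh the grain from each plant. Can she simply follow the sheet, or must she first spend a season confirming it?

She can follow it without a pilot, provided that it describes the regime below, which is established for this very material. In plain compost, zinc poisons both the male and female organs of these knockouts, generation after generation. Even sandy soil with half as much zinc leaves them without selfed seed.

Seedlings are genotyped early, rinsed free of compost and replanted, along with wild-type siblings, in a mix of half sand and half perlite by volume. Until ripe, they are fed three times each week with 0.005 µM ZnSO₄ in a solution of 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES, pH 5.8. Seed set then equals that of the wild type.

Whether the rinse or quite so little zinc is essential remains unproven, but she needs neither answer to get grain. She should commit her whole batch to the regime as written.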